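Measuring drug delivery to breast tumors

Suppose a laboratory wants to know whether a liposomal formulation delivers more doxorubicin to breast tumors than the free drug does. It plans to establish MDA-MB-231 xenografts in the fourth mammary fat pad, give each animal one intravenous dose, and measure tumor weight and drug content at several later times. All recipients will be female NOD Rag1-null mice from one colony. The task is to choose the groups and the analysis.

Implantation site needs special attention when breast xenografts are used to compare hosts. With this line, differences among Rag1-null strains are evident in the flank but undetectable in the fat pad, while the effect of losing host integrin α11 is detectable only in the fat pad. Such questions call for both sites.

Here, every animal has the same strain and genotype, and the comparison is between formulations. There is no host difference for a site to conceal, so the ordinary fat pad design is appropriate.

1. Choose the sampling times and the smallest delivery improvement worth detecting. Use these and the expected variability to set the number of mice per formulation at each time.

2. Implant age-matched animals from one cell preparation, keeping cell number, volume, technique and pain relief constant under the approved animal protocol.

3. When tumors reach a predefined size range, randomize the mice to formulation and collection time. Balance tumor size across groups, because it can affect drug uptake.

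4. Give the same doxorubicin dose per kilogram in both arms. Reserve untreated tumor tissue for assay blanks and calibration.

5. At each collection time, take plasma, confirm that the tumor lies in the fat pad, and trim and weigh it. Handle residual blood identically in all samples, since circulating drug can contribute to the tissue measurement.

6. Measure doxorubicin with an assay whose recovery has been checked for both formulations. Divide the amount by the weight of tissue extracted. This gives total drug per gram, including any still inside liposomes.

7. Compare the concentration curves and report the ratio of their areas over the sampled interval, with a confidence interval.

Flank groups would double the design without being needed to answer this delivery question. Proceed with the fat pad alone, and allocate the animals to adequate replication at each sampling time.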